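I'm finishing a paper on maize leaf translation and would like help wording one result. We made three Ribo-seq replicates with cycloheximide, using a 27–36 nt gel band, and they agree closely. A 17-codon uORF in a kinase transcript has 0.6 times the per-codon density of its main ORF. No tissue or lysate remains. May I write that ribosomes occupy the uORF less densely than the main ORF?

Restrict that claim to the fragments you collected. Your band left out footprints of about 21–25 nt, made by ribosomes whose A-site is vacant and present even with cycloheximide. They can concentrate near the beginning of ORFs, and one group's data extend this to stop codons and leaders. A 17-codon uORF is thus especially exposed, and every replicate shares the loss.

I would do three things.

First, write: "Among 27–36 nt footprints, the density ratio was 0.6. True relative uORF occupancy is probably higher, although the difference may be small."

Second, compare the uORF with the kinase's first 17 codons, labeling this a reasonable but untested sensitivity check. Merely trimming start and stop peaks leaves any early-codon bias in place.

Third, when you next grow plants, collect about 20–38 nt. Multiply the long-read ratio by the main ORF's long-footprint fraction divided by the uORF's.

Don't borrow a correction factor meanwhile. None is established, the uORF effect is inferred, and other groups' findings are mixed, so only your own broader libraries can settle its size.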